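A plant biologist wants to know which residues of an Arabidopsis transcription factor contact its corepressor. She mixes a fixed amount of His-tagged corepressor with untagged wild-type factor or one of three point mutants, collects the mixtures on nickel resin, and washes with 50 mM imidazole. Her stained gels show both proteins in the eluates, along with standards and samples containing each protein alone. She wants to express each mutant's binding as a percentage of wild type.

The comparison should rest on the amount of corepressor (bait) added. The amount recovered can mislead, because imidazole removes some bait, and a bound partner (prey) may help it stay. If wild type retains twice as much bait as a mutant does, dividing by the bait band doubles that mutant's apparent relative binding.

Hold resin volume, washes and the fraction loaded constant, and convert bands to pmol with each protein's own standards on the same gel. At matched prey doses, calculate:

**Bound prey = prey recovered with bait − prey recovered without bait**

**Percent binding = 100 × bound mutant / bound wild type**

Plot recovered bait separately, including the corepressor-only sample. How often prey affects retention is unknown, so examine this plot across independent replicates. Division by recovered bait is reasonable only when recovery matches the corepressor-only control within random scatter.

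The percentages are semiquantitative, since they reflect both complex formation and survival through washing. Confirm defects with another capture method, such as immobilizing the factor on its DNA site.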